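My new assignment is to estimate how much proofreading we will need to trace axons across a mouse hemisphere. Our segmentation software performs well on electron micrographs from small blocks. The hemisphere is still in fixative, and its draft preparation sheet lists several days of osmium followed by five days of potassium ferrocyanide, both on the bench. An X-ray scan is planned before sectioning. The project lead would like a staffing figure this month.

Five days of ferrocyanide at room temperature is the line that worries me. It looks scaled from osmium's square law, but this reagent can pull osmium out from the surface inward, and such lengthy exposure risks disintegration. Nobody can proofread axons in cortex that has crumbled away.

Cutting the bath drastically could leave deep tracts too faint to trace. The onset of damage is poorly documented and differs among labs. Brain blocks of 2 mm can do well with 17–22 hours at room temperature and renewed osmium, but that does not validate a hemisphere schedule.

I will recommend an established hemisphere protocol, such as the one using long rinses and 48–72 hours of ferrocyanide at 4 °C, with every step retained, including any later osmium. If we cannot follow it, we must test several durations on fully osmicated spares, changing nothing else. Either way, I want electron micrographs from the surface and the centre, because X-ray density cannot establish membrane contrast. My staffing estimate will come from tracing errors at both depths.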